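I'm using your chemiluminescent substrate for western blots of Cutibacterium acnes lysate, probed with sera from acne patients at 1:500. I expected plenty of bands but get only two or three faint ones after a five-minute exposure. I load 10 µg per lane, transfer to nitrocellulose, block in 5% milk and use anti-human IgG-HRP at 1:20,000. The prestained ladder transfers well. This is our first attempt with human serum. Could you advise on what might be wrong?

My best bet is poor extraction, because C. acnes resists lysis in ordinary detergent buffers. The ladder only confirms transfer, so stain a blot with Ponceau S and check the following.

1. If the lanes are faint, bead-beat washed cells with 0.1 mm beads for five 45-second cycles, cooling between them. Heat in SDS sample buffer and load 20 to 30 µg.
2. If the lanes look good, your antibodies may be too dilute. Try serum at 1:100 overnight at 4°C and secondary at 1:5,000, including a secondary-only strip.
3. To test detection, spot 1 µL of 1:100 serum onto nitrocellulose, dry, block and add secondary. A weak spot calls for fresh conjugate or substrate. Keep azide out, as it inhibits HRP.

If bands remain sparse, try concentrated culture supernatant, since several antigens are secreted.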